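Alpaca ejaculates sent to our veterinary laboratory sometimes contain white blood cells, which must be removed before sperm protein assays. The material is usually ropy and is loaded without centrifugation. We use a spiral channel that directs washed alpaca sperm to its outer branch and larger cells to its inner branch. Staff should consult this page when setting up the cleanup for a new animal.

Allow for several passes, of which the first one or two may remove very little. Viscous semen can send most leukocyte-sized particles into the sperm stream even when heavily diluted. Gel gathering at the inner wall is the suspected cause. The evidence is narrow and does not establish performance in alpacas, so the checks below are required.

1. Measure the dripping thread after allowing time for liquefaction. Up to 2 cm is low viscosity, 2-4 cm is intermediate, and over 4 cm is high. Treat these as provisional grades, and anticipate trouble in the upper two.
2. Dilute about 50-fold. Each pass roughly halves the liquid, so one sixteenth of the starting volume must exceed the dead volume. Parallel chips add dead volume and may cost you the last pass.
3. Add fluorescent 10-µm beads to a pilot portion to represent white cells, and 6-µm beads to trace sperm. Sperm can focus normally while separation fails, so both need tracking.
4. Pump at the rate established for washed sperm, because the disturbance comes from the fluid.
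5. Discard the inner output and return the outer output to the inlet, aiming initially for four passes. Continue through poor early removal. Those passes appear to break up and discard the interfering material, allowing later ones to separate.
6. Count sperm and large beads each time. Calculate c as beads in the outer output divided by beads entering that pass. Total carryover is c1 × c2 × … × cn. Measure every c, because it should drop sharply once focusing recovers.
7. Image the channel, and stop once the large beads run along the inner wall and purity is adequate. If they never return, increase the dilution or wash first.
8. Check the product for real white cells, because beads are only surrogates. Assess motility and viability separately if needed, since the channel selects for neither.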